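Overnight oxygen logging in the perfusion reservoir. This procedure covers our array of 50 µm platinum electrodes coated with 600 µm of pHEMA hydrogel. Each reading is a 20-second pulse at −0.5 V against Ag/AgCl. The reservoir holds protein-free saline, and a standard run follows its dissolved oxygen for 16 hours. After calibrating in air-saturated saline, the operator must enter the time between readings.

1. Enter 60 minutes by default. The gel needs nearly 40 minutes to register 90% of a change, so extra readings reveal little.

2. For anything faster, limit the total pulse count. Waiting for oxygen to diffuse back does not ensure stability, because pulsing itself can enlarge the current. Expect a daily gain of about two thirds at 2-minute spacing, against a few percent hourly.

3. Set the interval to at least kT/E, where k is percent drift per pulse, T is duration and E is tolerable percent drift. With k = 0.1, T = 960 minutes and E = 3, use 32 minutes or more.

4. Verify k, since this starting value rests on little evidence. Run three sensors at your interval and three hourly for 16 hours in protein-free saline at fixed oxygen and temperature. Regress the mean magnitude of each pulse's last 5 seconds against time. Then k = 100 × slope × interval / initial magnitude.

5. Lengthen the interval if drift or spread is excessive. Heavily pulsed sensors diverge, which defeats a shared correction.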